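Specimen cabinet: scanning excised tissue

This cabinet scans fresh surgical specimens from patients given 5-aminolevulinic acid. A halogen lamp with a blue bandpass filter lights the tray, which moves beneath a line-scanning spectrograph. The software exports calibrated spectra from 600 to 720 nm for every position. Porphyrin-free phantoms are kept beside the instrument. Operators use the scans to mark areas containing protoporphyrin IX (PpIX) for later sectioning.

Spectra excited by a filtered white lamp can contain two opposing backgrounds: falling autofluorescence and rising lamp leakage reflected by the specimen. Calibration removes neither, and their balance varies across the tray.

1. Model each position as a·PpIX(λ) + Σcₖ·Pₖ(λ) + b₀ + b₁(λ − 660)/60, with Pₖ the photoproduct spectra. Restrict only a and cₖ to nonnegative values, because they represent emitted light.
2. **Disable any setting that makes the baseline decrease.** If b₁ cannot be positive, leakage distorts the amplitudes and inflates the errors, so faint areas may go unmarked.
3. Review residuals from the phantoms and from shiny spots, since a line is not guaranteed to suit this cabinet. Include curvature or a recorded leakage spectrum only when a repeatable pattern is left.
4. Obtain the 99.99% confidence half-width of a from s²(AᵀA)⁻¹, using residual variance s² and design matrix A. Mark positions where a exceeds it. Bloody areas have much poorer detection limits, which rules out a shared concentration threshold.
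5. Label marked areas "PpIX detected", because diagnosis still requires histology.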